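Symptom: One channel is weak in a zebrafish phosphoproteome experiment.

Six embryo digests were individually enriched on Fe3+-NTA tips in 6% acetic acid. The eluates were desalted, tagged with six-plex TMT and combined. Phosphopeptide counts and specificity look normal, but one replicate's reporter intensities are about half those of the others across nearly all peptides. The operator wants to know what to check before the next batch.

Blaming the loading buffer would send you after the wrong step. Loading in 6% acetic acid can lose phosphopeptides that already carry TMT, and that loss affects every pooled channel together. These peptides were tagged after leaving the tips, so keep the established buffer.

Troubleshoot the weak channel as usual. Check its starting peptide amount, inspect its tip and desalting records, and search with TMT as a variable modification to assess labeling. Residual acid can suppress that reaction. Normalize a uniform offset if labeling is complete, and otherwise prepare the replicate again.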